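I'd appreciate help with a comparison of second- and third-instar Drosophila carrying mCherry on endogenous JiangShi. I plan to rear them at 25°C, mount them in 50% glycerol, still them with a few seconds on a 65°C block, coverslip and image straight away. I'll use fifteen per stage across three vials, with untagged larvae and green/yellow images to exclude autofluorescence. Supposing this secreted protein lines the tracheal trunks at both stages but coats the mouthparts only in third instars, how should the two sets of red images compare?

Because mCherry is attached to the endogenous protein, red fluorescence should mark where JiangShi accumulates. Both instars are transparent enough for you to see the dorsal tracheal trunks and mouthparts in a whole mount.

The step worth a moment's thought is the 65°C block. To change the comparison, it would have to destroy the fluorescence or move the protein between structures. mCherry is a stable beta barrel that tolerates a few seconds at that temperature, and larvae in glycerol on a slide will warm to the block's temperature at most. A secreted coat on cuticle also has little opportunity to relocate when you heat for seconds and image immediately. The smaller second instars may warm slightly faster, but that would not erase their mouthpart signal while sparing their tracheae. The heating step is fine as planned.

The sclerotized mouth hooks can autofluoresce at either stage, but that glow will also appear in untagged larvae and usually in the green/yellow channel, so your controls will identify it.

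Both sets of images should therefore show red lines along the lumen of the tracheal trunks, which will be wider and longer in third instars. Only the third instars should also show a specific red coating on the mouthparts, while second-instar mouthparts should look like those of untagged controls, consistently across the three vials.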